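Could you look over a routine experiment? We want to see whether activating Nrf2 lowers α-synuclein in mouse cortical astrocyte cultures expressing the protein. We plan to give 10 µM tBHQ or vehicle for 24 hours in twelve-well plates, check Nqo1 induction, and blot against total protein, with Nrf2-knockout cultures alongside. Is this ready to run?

You are eliciting a protective response with a compound that can itself stress cells, and such a compound may conceal the protection if its damage drives the readout the other way. That is the suspected trouble in cortical neurons. Even with their Nrf2 gene de-repressed, tBHQ can induce targets yet fail to lower α-synuclein. For them, one compares the stress gene Jun at matched Nrf2 activation, which points to nanomolar CDDO-TFEA.

Such masking would require cells vulnerable enough for the injury to rival the benefit. Yours are astrocytes, which have stronger antioxidant defences, express Nrf2 without help, and do lower α-synuclein in response to 10 µM tBHQ.

Go ahead with the dose and controls you describe. Compare each genotype with its own vehicle wells, and look for higher Nqo1 and less α-synuclein in the wild type, with the knockout telling you whether the fall depends on Nrf2.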